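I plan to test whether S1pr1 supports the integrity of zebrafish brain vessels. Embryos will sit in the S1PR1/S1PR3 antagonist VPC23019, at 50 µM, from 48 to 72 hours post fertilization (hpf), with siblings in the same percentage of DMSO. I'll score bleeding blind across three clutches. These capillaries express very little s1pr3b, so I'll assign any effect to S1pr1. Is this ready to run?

Solvent damage is the obvious concern, and your matched DMSO group covers it.

The weaker link is that you identify a target by elimination, from a list drawn up in another species. Such a list may be incomplete in a new animal, where related proteins can differ in just the features that let a drug tell them apart.

Your list is mammalian, and omits S1pr5a, which these capillaries also express. You should see bleeding, but you would credit S1pr1 with something that might involve another receptor, or several.

At 50 µM in zebrafish, VPC23019 appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. Why is unsettled, and you can't assume that a lower dose will narrow it. The better starting point is 100 µM TY52156, which is sold against S1PR3 but, on the limited evidence available, is selective for fish S1pr1.

Before the main run, overexpress the four receptors in separate batches by injecting mRNA at the one-cell stage. Treat from 5.5 to 24 hpf, and check against vehicle that your dose rescues only the s1pr1 batch. Then score bleeding with that treatment, keep VPC23019 as a broad blocker, and confirm any S1pr1 claim by transient CRISPR knockout.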